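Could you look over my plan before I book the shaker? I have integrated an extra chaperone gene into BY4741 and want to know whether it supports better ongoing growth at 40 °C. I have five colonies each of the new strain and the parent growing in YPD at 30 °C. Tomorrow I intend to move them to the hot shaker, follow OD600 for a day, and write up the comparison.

Book the shaker for at least a week. A real advantage may not show during the first day or two after leaving 30 °C, so tomorrow's curves could mislead you.

Start all ten cultures at OD600 0.1 in 20 mL of YPD at 40 °C. Measure each every 24 hours and reseed it at 0.1 in fresh medium. Aim for seven rounds, even if the early ones are tied. The delay is poorly characterised, so keep going until neither strain's daily density is drifting. Then compare the lineages' averages over the last three rounds with a two-sided Welch's t-test.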